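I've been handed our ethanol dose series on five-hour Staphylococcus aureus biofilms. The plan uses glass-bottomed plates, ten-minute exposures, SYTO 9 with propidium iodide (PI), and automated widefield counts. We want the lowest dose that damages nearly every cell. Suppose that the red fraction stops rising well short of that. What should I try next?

The count assumes that affected cells keep whatever identifies them, yet stress can strip that away. Mouse blood stem cells turn down the marker CD201 early in inflammation, and vanish from counts while still present.

My identifier is PI bound to nucleic acids. If badly damaged cells lose those, I'd undercount damage and raise the dose needlessly.

Apparently empty cells can retain a SYTO 9 border that looks like a live cell in widefield. Longer staining won't help, as PI doesn't replace it even overnight. Unless extracellular PI is common, red is a floor on damage and green a ceiling on survival. Labs disagree about these rings, so I'll look for them among the green cells by structured illumination, add any to the damaged count at each dose, and plate matching wells.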